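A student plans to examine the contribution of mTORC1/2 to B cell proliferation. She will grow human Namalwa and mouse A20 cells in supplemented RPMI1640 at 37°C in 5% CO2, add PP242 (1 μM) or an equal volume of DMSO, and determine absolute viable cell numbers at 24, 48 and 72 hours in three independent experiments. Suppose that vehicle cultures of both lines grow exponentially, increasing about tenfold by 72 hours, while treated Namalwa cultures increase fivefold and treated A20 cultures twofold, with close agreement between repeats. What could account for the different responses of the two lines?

I find these counts easier to compare as doublings. Both vehicle cultures manage about 3.3 in 72 hours, against 2.3 for treated Namalwa and one for treated A20. Net growth rate therefore falls by roughly 30% and 70%, and the matched, exponential controls exclude different baseline growth or exhausted medium as explanations.

If her conclusion turned out wrong, I would look first at the counting, because viable cell number reflects division minus death, and DMSO controls cannot reveal killing by the drug. To explain the whole gap, A20 would have to lose roughly an extra quarter of its cells every day. That is substantial, sustained killing, which should leave obvious dead cells and debris during counting. PP242 at this dose commonly acts mainly by slowing growth and G1 progression, so I would expect death to be a contributor at most. Recording the dead fraction in the same counts would help apportion it, and A20 remains the more sensitive line either way.

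I also wonder whether the same dose gives the same inhibition in both lines. The mTOR kinase domain is highly conserved, so a human versus mouse difference in drug binding is unlikely. Efflux could differ, but 1 μM usually suppresses both complexes strongly, so Namalwa would probably need to lower its internal concentration severalfold. Phosphorylation of 4E-BP1 and Akt Ser473 would show whether that happens.

My likeliest reading is that the lines really differ in their dependence on mTOR signalling, with A20 the more dependent. Namalwa could sustain proliferation through a higher ratio of eIF4E to 4E-BP, its deregulated MYC, or parallel signalling through ERK or PIM kinases, while A20 may arrest more completely, perhaps with some apoptosis. The counts establish the difference in sensitivity, but do not choose among these mechanisms or separate mTORC1 from mTORC2.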